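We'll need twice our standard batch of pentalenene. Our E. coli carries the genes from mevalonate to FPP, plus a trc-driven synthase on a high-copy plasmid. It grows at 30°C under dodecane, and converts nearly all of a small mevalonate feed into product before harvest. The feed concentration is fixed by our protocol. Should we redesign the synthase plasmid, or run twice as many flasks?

Evaporation of the product is the usual fear, but your overlay traps it. What catches my eye is an engineered supply that ends in a single enzyme. If that enzyme lags, its substrate builds up and can hold back earlier reactions. A synthase under trc can limit titre in this way, probably in part because spare FPP inhibits mevalonate kinase, and switching to T7 can then help considerably.

For that to cost you product, however, some precursor must remain unconverted or be diverted. Nearly all of yours already becomes pentalenene. Each molecule takes three mevalonates, and extra synthase can't change that arithmetic.

Keep the trc plasmid and double the number of flasks. Use the same fill volume, feed concentration and harvest time, and pool the overlays for purification.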